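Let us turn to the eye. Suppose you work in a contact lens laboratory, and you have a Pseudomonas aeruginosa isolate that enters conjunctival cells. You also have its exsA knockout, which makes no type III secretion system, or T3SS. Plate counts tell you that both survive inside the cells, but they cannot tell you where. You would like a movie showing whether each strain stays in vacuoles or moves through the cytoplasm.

Most people would put arabinose-inducible GFP into both strains, kill the outside bacteria, and then induce. That has real appeal, because dead bacteria stuck to the cells stay dark. Unfortunately, arabinose can make bacteria carrying that plasmid secrete less effector protein, and fewer then spread through the cytoplasm. Your knockout was going to sit in vacuoles whatever you did. Now your wild type starts to resemble it, and you conclude that secretion hardly matters.

So here is the decision to remember. Give wild type, and any other strain that can secrete, GFP under a T3SS promoter. Cytoplasmic bacteria light up with no inducer. Save the arabinose system for the knockout, which cannot turn that promoter on.

At the bench, add ten bacteria per cell. Three hours later, change to medium with propidium iodide and 200 micrograms of amikacin per milliliter. Wait another 30 to 45 minutes, then dilute 10% L-arabinose tenfold into the knockout wells alone. Take pictures hourly from hour 4 through hour 20. Score location only in invaded cells that keep the dye out, and never compare brightness across the two promoters.

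You do pay a price. Wild-type bacteria with the system off are invisible, so you undercount those in vacuoles. Say that your result concerns T3SS-expressing bacteria, and use inside/outside antibody staining on parallel fixed wells if you need them all.

Will induction affect your isolate? We only have evidence for one background and one construct, so find out beforehand. Compare wild-type spread with each label. Then grow four wild-type cultures, covering every combination of with and without plasmid and arabinose. Trigger secretion with 2 millimolar EGTA, precipitate the supernatant proteins, and load a gel according to culture density. You may share the inducible label only if both secretion and spread hold up. Bright bacteria and healthy plate counts cannot tell you that.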